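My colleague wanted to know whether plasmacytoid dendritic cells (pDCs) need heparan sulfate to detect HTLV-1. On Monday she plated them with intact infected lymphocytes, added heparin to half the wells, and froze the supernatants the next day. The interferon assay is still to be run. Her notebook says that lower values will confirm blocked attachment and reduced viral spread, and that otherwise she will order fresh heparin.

Perfectly good heparin is more likely to raise her readings. These virions lie within a cell-surface matrix that probably shields them, while heparin may fasten that matrix to pDCs. The evidence is slim, so she should test several doses within each donor. Alongside interferon at 20–24 hours, she should image cell pairs at 4–5 hours. Increases in both, with an unchanged response to a soluble TLR7 agonist, would point to adhesion. Viral spread requires its own reporter T cell assay, since it may remain unchanged while interferon rises.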